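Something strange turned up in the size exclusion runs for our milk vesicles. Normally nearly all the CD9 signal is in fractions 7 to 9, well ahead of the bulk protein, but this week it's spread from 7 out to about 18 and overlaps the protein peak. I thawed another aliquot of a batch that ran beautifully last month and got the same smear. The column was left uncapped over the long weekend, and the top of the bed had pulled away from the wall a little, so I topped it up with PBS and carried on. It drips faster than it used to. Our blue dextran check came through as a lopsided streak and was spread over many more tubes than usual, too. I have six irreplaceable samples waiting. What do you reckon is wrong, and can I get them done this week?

The bed dried and now has a channel, probably along the wall, so sample is taking uneven paths through it. The faster drip, streaked dextran and smearing of a good batch all point to the column. Topping up won't close that gap, so keep your six samples frozen for now.

This week is realistic. For a prepacked column, order or borrow the same type today. If you pour your own, resuspend the resin as a 50 to 70% slurry in degassed, room temperature PBS and repack in one pour to the original height. Use fresh resin if it dried hard or stays clumpy. Either way, equilibrate with two to three column volumes.

Check that blue dextran runs as a level band in its usual few tubes, wash it out, then run your good batch. Proceed only when CD9 is sharp and clear of the bulk protein, allowing for a shift of a fraction or so. If it fails, wait for a new column, since switching methods would compromise comparisons.

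Allow a day for setup and testing, and another for the samples. Thaw them one at a time, load half if you can, wash thoroughly between runs and keep every fraction. Afterwards, store the column capped at both ends in 20% ethanol or the manufacturer's recommended buffer.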